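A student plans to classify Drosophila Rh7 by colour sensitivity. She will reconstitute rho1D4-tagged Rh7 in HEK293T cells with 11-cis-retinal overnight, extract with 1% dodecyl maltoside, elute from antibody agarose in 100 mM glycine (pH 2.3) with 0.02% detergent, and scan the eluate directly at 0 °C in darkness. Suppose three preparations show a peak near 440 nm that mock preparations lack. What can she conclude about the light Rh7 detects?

She cannot tell which colours Rh7 detects, and should not classify it as blue-sensitive. The peak supports only that Rh7 binds retinal covalently.

An opsin's absorption maximum depends on its folded retinal pocket and on whether the Schiff base is protonated. At pH 2.3 in detergent, the protein denatures and the linkage is trapped in its protonated form, which absorbs near 440 nm whether the original pigment absorbed ultraviolet, blue or green light. All three preparations would share this change, while the mocks lack the opsin needed to produce it.

She should elute with competing 1D4 peptide near neutral pH, then record spectra in darkness and after illumination.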